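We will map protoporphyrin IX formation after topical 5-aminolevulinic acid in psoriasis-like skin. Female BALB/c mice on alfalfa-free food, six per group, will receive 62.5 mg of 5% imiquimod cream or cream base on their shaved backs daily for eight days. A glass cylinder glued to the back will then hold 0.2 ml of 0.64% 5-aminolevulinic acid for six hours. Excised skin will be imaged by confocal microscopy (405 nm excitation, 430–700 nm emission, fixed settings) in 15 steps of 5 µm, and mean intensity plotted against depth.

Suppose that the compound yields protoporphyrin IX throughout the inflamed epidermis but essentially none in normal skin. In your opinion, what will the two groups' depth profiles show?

Protoporphyrin IX emits mainly near 635 nm, but a 430–700 nm window also collects the blue-green autofluorescence that 405 nm light excites in keratin, flavins and collagen. Alfalfa-free food reduces chlorophyll-derived fluorescence without removing these sources. Imiquimod also produces thick, fluorescent scale, so the groups have different backgrounds, and scattering weakens all signals with depth. Isolating the porphyrin requires a band around 620–650 nm and matched skin without 5-aminolevulinic acid.

As planned, both groups will show substantial fluorescence that peaks near the surface and fades with depth. Inflamed skin may be brighter, but normal skin will not be blank, and the difference will not map protoporphyrin IX.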